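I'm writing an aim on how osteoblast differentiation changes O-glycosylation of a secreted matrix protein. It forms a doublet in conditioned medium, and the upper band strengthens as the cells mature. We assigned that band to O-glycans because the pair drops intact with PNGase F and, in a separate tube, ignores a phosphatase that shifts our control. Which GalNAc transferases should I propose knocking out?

Your aim rests on excluding phosphate, which those tubes cannot do. Even demonstrably active phosphatase may merge a glycoprotein's bands only after the N-glycans are gone.

Denature medium from mature cells, add nonionic detergent, and treat with PNGase F. Divide it, adding active phosphatase to one portion and inactivated phosphatase to the other, with cofactors in both. Compare the spacing on one blot. If active enzyme yields a single band of roughly the summed intensity, redirect the aim toward confirming phosphorylation. Otherwise, seek direct evidence of O-glycans before selecting transferases.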